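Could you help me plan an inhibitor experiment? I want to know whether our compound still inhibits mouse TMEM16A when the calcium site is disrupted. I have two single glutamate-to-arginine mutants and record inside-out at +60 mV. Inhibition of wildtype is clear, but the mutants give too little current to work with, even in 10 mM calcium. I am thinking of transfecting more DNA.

First establish a current using the activator your mutations spare most, which wildtype potency won't identify. Cadmium trails calcium about a thousandfold on wildtype, but can open mutants that 10 mM calcium or strontium leaves shut, and requires no engineered cysteine.

After calcium, perfuse 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, without chelators. Confirm that it washes out and does nothing to untransfected patches. Then compare inhibition of wildtype and mutants, all in cadmium, checking that your compound doesn't bind the metal. Don't assume full activation, and treat unresponsive patches as uninformative.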